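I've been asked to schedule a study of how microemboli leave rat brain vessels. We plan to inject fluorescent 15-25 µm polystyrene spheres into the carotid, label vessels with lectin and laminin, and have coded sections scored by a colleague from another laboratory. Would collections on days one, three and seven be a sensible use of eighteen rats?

Scoring bias is the obvious worry, but the sections are coded.

What catches my eye is the wait before the first sample, because anything the body removes quickly will be underestimated afterwards. Manganese tracer in mouse brain can brighten a target and fade by the next day, probably as clearance overtakes supply. Likewise, small fibrin clots can vanish from rat vessels and parenchyma within 24 hours, leaving nothing to score.

That requires a particle that can be broken down, however, and ours are polystyrene. They stay countable for days and cross the wall slowly. I expect nearly all to be intravascular on day one, most on day three, and about half to be leaving or outside on day seven.

I'll book six rats for each day as proposed, and score spheres as in the lumen, outside it but within laminin, or beyond laminin.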